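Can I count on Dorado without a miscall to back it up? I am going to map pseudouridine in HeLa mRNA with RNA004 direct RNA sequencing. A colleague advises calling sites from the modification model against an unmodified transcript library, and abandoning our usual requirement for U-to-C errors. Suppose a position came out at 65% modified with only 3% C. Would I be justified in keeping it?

Yes, provided it survives the control. Some fully pseudouridylated synthetic sites produce almost no C calls, yet Dorado recognises roughly nine in ten modified reads or better there. The advice therefore recovers sites that your old rule would lose. It does not guarantee that 65% is accurate, as performance at partial occupancy and across sequence contexts remains unestablished.

Labs get differing results, so compare both signals with your unmodified library at several known, highly modified HeLa sites covered by at least 20 reads. If only Dorado responds, abandon the requirement. If C calls also stand well above background, use them as extra support. If neither responds, sequence a synthetic standard before trusting negatives.

For your position, exclude a genomic variant and require 20 reference-matching reads. Take the fraction of these called modified, then subtract the false-positive rate for the same centred 9-mer in the identically processed control. If at least 20% remains, keep the site, and promote it to high confidence when an independent method agrees.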